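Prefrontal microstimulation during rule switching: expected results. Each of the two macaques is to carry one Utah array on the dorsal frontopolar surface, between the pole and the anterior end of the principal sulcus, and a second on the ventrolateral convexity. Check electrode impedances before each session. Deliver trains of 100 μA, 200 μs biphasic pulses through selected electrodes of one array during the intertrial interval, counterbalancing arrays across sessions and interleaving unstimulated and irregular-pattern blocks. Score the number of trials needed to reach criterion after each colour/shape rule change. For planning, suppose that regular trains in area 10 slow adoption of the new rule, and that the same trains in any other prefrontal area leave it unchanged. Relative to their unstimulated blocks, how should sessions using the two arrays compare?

Assigning a stimulation effect to an area requires that the area be larger than the array and its current spread, and that surface landmarks locate it. Utah arrays suit broad, exposed cortex such as the motor convexity, whereas the macaque frontal pole is small and curved. Some contacts might therefore reach neighbouring area 9 or 46. However, the dorsal surface ahead of the principal sulcus is area 10 and can accommodate an array roughly 4 mm across. A few border contacts would at most dilute the effect. Abolishing it would require most stimulated electrodes to lie outside area 10, which is unlikely with these landmarks.

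The comparison also requires that ventrolateral stimulation not reach area 10. Direct activation at 100 μA extends roughly a millimetre or less, well short of the expected separation. Connecting axons could carry activity farther, but the planning assumption already specifies that stimulating other prefrontal areas leaves adoption unchanged.

Frontopolar sessions should therefore show more trials to criterion after rule changes in regular-train blocks than in unstimulated blocks, while ventrolateral sessions should show no systematic difference. The stimulation cost should be specific to the frontopolar array. Its size, and the effect of irregular trains, do not follow from the stated assumptions.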